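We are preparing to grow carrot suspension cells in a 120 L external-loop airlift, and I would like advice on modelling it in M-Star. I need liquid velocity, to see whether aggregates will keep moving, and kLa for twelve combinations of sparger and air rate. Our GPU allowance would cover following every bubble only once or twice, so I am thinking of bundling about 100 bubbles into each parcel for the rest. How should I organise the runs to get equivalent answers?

The setting that matters most is the third-law coupling exponent, n, which you should set to 1. M-Star multiplies one bubble's force by N^n for a parcel of N bubbles. With the default of 0.5, your hundred bubbles would drive the liquid as though they were ten.

In a pilot airlift, even parcels of 50 lose about half the mean velocity at that default, and bigger ones lose more. Yet kLa at 50 goes up by only around 5%, so a check on oxygen transfer could pass while you rejected a good sparger for apparently poor circulation.

Here is the order I would follow.

1. Spend one expensive run on a middle operating point with N = 1. Once the flow settles, record time-averaged liquid velocity and kLa.

2. Run that point with your intended parcels, and note the exponent in use.

3. If it is below 1, raise it to 1 and repeat with nothing else altered. A clear increase in velocity tells you that the exponent was holding the loop back.

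4. Compare this run with the reference on each quantity separately, using the same regions and averaging period. Mean velocity should return almost exactly for parcels of 50 to 300.

5. Choose the smallest parcel you can afford, because full coupling leaves a shortfall in kLa. Allow for a few percent at 50 and more than a tenth at 300. I would drop from 100 to 50 if the budget permits.

6. If you can, measure loop velocity and kLa in the vessel. Matching individual bubbles does not guarantee matching reality, since reduced coupling may imitate some swarm behaviour, so let those readings settle which setting is more realistic.

Once both quantities agree with your reference closely enough, run all twelve cases at n = 1 with that parcel size.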